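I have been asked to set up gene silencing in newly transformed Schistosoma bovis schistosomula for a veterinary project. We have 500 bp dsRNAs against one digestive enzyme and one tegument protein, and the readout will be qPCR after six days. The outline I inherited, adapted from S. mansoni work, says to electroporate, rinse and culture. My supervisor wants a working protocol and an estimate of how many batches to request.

Above all, I must keep dsRNA in the medium throughout culture. In newly transformed S. mansoni, soaking alone gives over 75% knockdown of gut and tegument transcripts, probably through very early ingestion. Pulsing and rinsing gives just 0–15% in the gut and roughly half in the tegument. Unwashed electroporation protocols conceal this, because 30 µg carried from a cuvette into 1 ml is already a full soaking dose.

I will therefore start with about 400 unpulsed worms in 1 ml containing 30 µg/ml dsRNA for six days. My ceiling is 90 µg/ml, since raising the dose adds little and eventually harms the worms. I will use Basch Medium 169 with 5% serum, as RPMI could cost me most of them.

Each gene needs a pilot. I hope for over 75% with these two, and would expect 40–75% in other tissues. However, the evidence is thin, other laboratories have mixed results, and mine is a different species. My pilot will therefore have four arms: soaked only, pulsed and soaked, pulsed and washed, and pulsed before dsRNA addition. Each gets an irrelevant-dsRNA partner. The washed arm will tell me whether the pulse alone achieves anything in S. bovis.

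For the batch request, I need the pilot's fractional knockdown, k, and the standard deviation of its paired ΔCt differences, s. The shift in cycles is d = −log2(1 − k), and roughly 8(s/d)² + 2 independent batches gives 80% power at two-sided 5% significance. If s were 0.7 and k were 0.75, that would mean about three. A huge answer would send me back to delivery first.

Finally, my primers must sit outside the dsRNA region, or template DNA that escapes DNase could disguise knockdown. I will also assay untargeted transcripts and protein activity, because silenced worms may look unchanged.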